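In at least one E. coli strain engineered to make acetoin and 2,3-butanediol (together, diols), aerobic cultures with 10 g/L yeast extract make nearly as much product without acetate as with 5 g/L acetate. The strain lacks ldhA, adhE, pta and frdA. It grows well, so it is tempting to credit the product to acetate, but yeast extract is itself a substrate and accounts for nearly all of it. Subtracting an acetate-free control corrects the inflated yield, but leaves you with almost no net production.

**What should I use instead?**

Use defined medium with 5 g/L acetate and 0.88 g/L aspartate (1.15 g/L monosodium salt monohydrate). Half that aspartate dose largely fails, as does substituting malate, succinate or oxaloacetate. Expect only about 0.25 g/L net diols in flasks. Nearly a third of the total titer is still background, so keep the acetate-free control.

Add these vitamins, in mg/L: thiamine hydrochloride 4.5, nicotinic acid 7.5, calcium pantothenate 6.8, pyridoxine hydrochloride 1.75, riboflavin 0.53, biotin 0.075 and folic acid 0.05. Omitting them costs little in flasks but reportedly halves reactor yield.

**Should I keep feeding aspartate?**

No. Give it once, then pulse acetate alone back to 4 g/L in a reactor held at pH 7. This gives roughly 1 g/L diols. Repeating aspartate gives a somewhat higher titer but the same yield on total substrate. Product shifts towards acetoin either way.

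**Why does aspartate help?**

Without amino acids, the four-deletion strain does not grow on 5 g/L acetate. Protection against acid stress is possible but unproven. Aspartate may instead simply rescue a growth defect caused by the deletions, since the parent strain uses acetate without it.

**Which host should I use?**

The aspartate recipe works in the four-deletion strain. A host lacking just ldhA and adhE matches that strain in defined medium with mixed amino acids. The parent, carrying the same diol pathway, makes much less product with yeast extract and reportedly none from acetate.

**Where does this apply?**

The medium works in flasks and in pH-controlled batch and pulsed reactors, but production largely disappears in a substrate-limited chemostat fed acetate and aspartate. At 2 g/L acetate, supplements are reportedly unnecessary, though titers are low. With other hosts or products, measure the background before trusting either medium.

**Can I keep my current medium?**

Default to the defined medium. To justify keeping yeast extract, run triplicate flasks of your current medium with and without 5 g/L acetate, and compare summed diols. If acetate clearly raises the titer, keep your medium and report the net yield. If it does not, switch to defined medium with vitamins and one starting dose of aspartate.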